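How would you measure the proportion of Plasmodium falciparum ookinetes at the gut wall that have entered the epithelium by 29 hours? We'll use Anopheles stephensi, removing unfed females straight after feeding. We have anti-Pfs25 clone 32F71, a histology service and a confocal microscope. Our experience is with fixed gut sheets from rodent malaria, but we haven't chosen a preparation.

Best answer: Mosquitoes that never fed are the usual concern, and you're already removing those.

The risk lies in pairing a borrowed preparation with a different probe. Each probe needs its own small patch of the target intact and reachable, or it reports nothing. Some antibody fragments, for instance, miss closed HIV envelope assemblies, probably because the subunits hide one another's sites.

Your patch is the 32F71 epitope, which paraformaldehyde probably alters. The clone apparently cannot see ookinetes fixed that way, so conventional sheets could suggest no invasion in heavily infected mosquitoes. Clean uninfected controls would offer false comfort.

Use the histology service. Request complete, oriented series of 2 µm sections through blood-filled guts, roughly 300–400 each, stained with Giemsa. At 400–1000×, follow each parasite across sections and score it as outside, within or beyond the epithelium. Any sheet stain needs separate validation on infected guts. Keep 32F71 for acetone-fixed bloodmeal smears and for early oocysts on unfixed guts.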